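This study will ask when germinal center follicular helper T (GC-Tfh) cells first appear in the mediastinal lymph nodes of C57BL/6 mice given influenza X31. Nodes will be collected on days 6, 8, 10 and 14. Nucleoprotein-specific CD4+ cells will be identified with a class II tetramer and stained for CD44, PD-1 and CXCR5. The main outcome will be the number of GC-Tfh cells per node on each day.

No sample will contribute to the GC-Tfh count without evidence that GCs have formed. Surface phenotype is insufficient early on, because PD-1^hi CXCR5^hi cells precede GCs and at that point express intermediate Bcl6, far below their gate's eventual level. Reports from different laboratories are mixed on this point, so days 6 and 14 will serve as our own test of it.

First, we will determine GC status on each day. GC B cells will be counted in every suspension, and nodes from additional mice in the same cohort will be sectioned to look for GL7+ IgD-negative regions.

Second, tetramer-positive CD44^hi CD4+ cells will be assigned to CXCR5-negative, intermediate and high gates. One gating template and matched cytometer settings will apply throughout.

Third, Bcl6 will be measured by intracellular antibody staining, with naive CD4+ cells as the reference. The readout will be mean fluorescence intensity (MFI), because moderately and strongly expressing cells can both clear a positivity threshold.

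Fourth, for each mouse we will calculate (high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI). Values close to 1 will be read as intermediate expression in the high gate. No value will be treated as a GC-Tfh cutoff, as none is validated. All three MFIs will be tabulated so that a changing denominator is visible.

The outcome will then be assigned by one of three rules. Should the high gate become populated only after GCs arise, its count will be the GC-Tfh count. Should it be populated earlier, with Bcl6 about equal to day 14, onset will be dated from B cell counts and histology. Should its early occupants have intermediate Bcl6, we will report them as an earlier Tfh stage and date onset from the rise in Bcl6 together with confirmed GCs.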